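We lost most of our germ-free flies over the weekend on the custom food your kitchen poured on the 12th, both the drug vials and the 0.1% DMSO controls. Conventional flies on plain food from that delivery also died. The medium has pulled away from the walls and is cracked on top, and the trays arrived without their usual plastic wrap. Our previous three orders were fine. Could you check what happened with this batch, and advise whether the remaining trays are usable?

I'm sorry about your flies. The likeliest cause is that the food dried out, and please don't use the remaining trays. Shrinkage and cracking indicate substantial water loss, which fits the missing wrap, and flies can die within a day or two without accessible moisture. Deaths among conventional flies on plain food also argue against the drug, DMSO or germ-free status being responsible.

I can't confirm how it happened without the records for the 12th. The things to check at our end are how long the trays stood uncovered, why they left unwrapped, and whether the water, agar, preservatives and cooking time matched your previous orders, since a cooking error could have contributed.

Here is what I'd do in the meantime:

- Move survivors today onto moist food from another batch, using sterile vials for the germ-free flies. If you have none, autoclaved 1% agar with 5% sucrose will hold adults for a couple of days.
- Set the trays aside, bagged and refrigerated, and send us the order number, photos and details of storage since delivery, along with the quantities you need remade.
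- Don't try to rehydrate the food, because the drug concentration and sterility would still be uncertain.
- Exclude this run, including its survivors, and start new egg collections now. Plate any germ-free survivors' vial contents before relying on them as breeders.

For a quick confirmation, put about 20 conventional flies in each of three vials: suspect food, suspect food with a wet cotton wick, and known good food. Rescue by the wick over 48 hours points to dehydration. Deaths despite the water, with healthy controls, would suggest a formulation error.

The replacement should arrive wrapped, with smooth medium touching the walls. Keep it sealed at 4°C, warm it before opening, and try a few conventional flies on it for two days before committing germ-free ones. Holding the incubator near 60% humidity will help vials last through a weekend.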